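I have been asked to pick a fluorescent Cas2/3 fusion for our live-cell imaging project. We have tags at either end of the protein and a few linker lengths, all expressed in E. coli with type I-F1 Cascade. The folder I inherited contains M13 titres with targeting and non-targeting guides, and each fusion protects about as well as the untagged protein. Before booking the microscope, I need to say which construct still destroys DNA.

First I need a strain with targeting Cascade and no Cas2/3 whatsoever. In type I-F1, that can be enough to hold back M13, so a tag could wreck the enzyme without changing the titre. Our non-targeting guide cannot expose this, as it also stops Cascade binding. The evidence covers just one system, so I will check at our imaging expression level. If the new strain is equally protected, I cannot infer even partial fusion activity from the folder.

My choice will rest on plasmid interference. I will transform every strain with a multicopy plasmid containing the PAM and complete, matching protospacer, and in parallel with a plasmid lacking the target. After plating dilutions with inducer and all the selective antibiotics, I will calculate non-target colonies per microgram over target colonies per microgram. I want three independent runs at minimum.

Cascade will lower target colony numbers by itself, so its score is my floor. Provided untagged Cas2/3 clears that floor well beyond the noise, I will pick the fusion closest to untagged and verify degradation with purified protein.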